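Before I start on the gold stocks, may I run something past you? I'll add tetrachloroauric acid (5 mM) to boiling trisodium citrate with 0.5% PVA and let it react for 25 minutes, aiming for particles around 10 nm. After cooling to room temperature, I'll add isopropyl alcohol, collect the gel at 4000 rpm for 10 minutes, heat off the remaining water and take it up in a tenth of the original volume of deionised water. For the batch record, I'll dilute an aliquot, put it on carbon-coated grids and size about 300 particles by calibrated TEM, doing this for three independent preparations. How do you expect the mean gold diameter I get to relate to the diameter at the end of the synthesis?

My first question is whether the gold cores can touch and fuse during precipitation and drying. Taking 5 mM as the final concentration, I have about 1 g of gold per litre against 5 g of PVA. At 10 nm, that gold has roughly 30 square metres of surface. Coating it at a rough 1 to 2 mg per square metre takes only 30 to 60 mg of PVA, so the polymer is in about a hundredfold excess.

Isopropyl alcohol brings that polymer down with the particles trapped inside, which is why a gentle spin works and why I expect little size selection. Even fully dried, gold occupies only about 1% of the gel's volume, leaving cores roughly 35 nm apart centre to centre. Ordinary drying heat should not fuse particles separated by that much polymer. The final stock is about 5% PVA and may need warming to dissolve, but any lingering clumps would still show separate cores by TEM.

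Could growth continue afterwards? With adequate citrate, reduction at the boil takes minutes, so little gold salt should remain after 25 minutes. Even 10% left over, all deposited later, would add only about 3% to the diameter.

I expect the mean TEM diameter to match the diameter at the end of synthesis within measurement error, so about 10 nm if the synthesis hits its target. I would record it as the gold core diameter, which excludes the PVA coat.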